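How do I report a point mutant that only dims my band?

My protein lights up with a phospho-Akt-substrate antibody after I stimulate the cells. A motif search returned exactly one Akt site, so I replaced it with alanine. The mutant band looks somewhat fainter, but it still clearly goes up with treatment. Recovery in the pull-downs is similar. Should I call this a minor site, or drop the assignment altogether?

Blots like this arise when several phosphates on one protein bind the same antibody. They all contribute to one band, so removing one leaves the others visible. Your search demanded arginines at −3 and −5, but the antibody can manage without the latter and pick up PKA-type sites. One search hit therefore doesn't mean one detected site, and neither of your conclusions follows yet.

Start by sending treated and untreated protein for mass spectrometry. List everything that rises, and note the stretches that went unseen. Shortlist all responsive sites with basic residues just upstream, however poorly they score as Akt sites. If there are several, a surviving band is what you should expect from any single mutant. Don't use the scores to guess how much will survive.

Next, make each single mutant and, most importantly, combinations. Run them alongside wild type, with and without treatment. Divide every phospho-band by the total protein recovered in that sample, then use those values to calculate:

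Fraction retained = (mutant treated − mutant untreated) / (wild type treated − wild type untreated).

Keep stacking substitutions until the increase is down to background. Make sure that mutant still does its normal job, since a damaged protein could also lose signal. At this point you have implicated a set. If you need to know whether the antibody sees each member, put them back one at a time.

For the paper, confirm each site on the endogenous protein using a site-specific antibody that fails to detect the corresponding mutant. Before naming Akt, test the kinase with pathway agonists and inhibitors or knockouts, and blot known substrates to show that the treatments worked.

Support for this explanation is qualitative and doesn't span many proteins or antibodies, so let your own combined mutants decide it.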